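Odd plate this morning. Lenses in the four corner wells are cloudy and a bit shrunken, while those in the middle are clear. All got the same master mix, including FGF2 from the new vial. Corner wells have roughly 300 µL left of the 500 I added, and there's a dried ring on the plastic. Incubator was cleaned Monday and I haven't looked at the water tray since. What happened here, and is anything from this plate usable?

This is almost certainly evaporation, probably because the water tray was left dry after cleaning. Going from 500 to 300 µL raises the medium from about 300 to 500 mOsm, enough to shrink and cloud lenses. The clear middle wells argue against the FGF2.

Discard the corner lenses, even if they clear again. Measure what remains in the other wells. Lenses in wells within about 5 to 10% of the starting volume are reasonable to keep in fresh medium, provided their controls survived too. Treat greater losses as pilot data only, and repeat any key result.

Refill the tray with sterile water today. Next time, use the inner wells and fill the outer ones with sterile PBS. If the tray was full, check the door seal and move the plate away from the fan.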